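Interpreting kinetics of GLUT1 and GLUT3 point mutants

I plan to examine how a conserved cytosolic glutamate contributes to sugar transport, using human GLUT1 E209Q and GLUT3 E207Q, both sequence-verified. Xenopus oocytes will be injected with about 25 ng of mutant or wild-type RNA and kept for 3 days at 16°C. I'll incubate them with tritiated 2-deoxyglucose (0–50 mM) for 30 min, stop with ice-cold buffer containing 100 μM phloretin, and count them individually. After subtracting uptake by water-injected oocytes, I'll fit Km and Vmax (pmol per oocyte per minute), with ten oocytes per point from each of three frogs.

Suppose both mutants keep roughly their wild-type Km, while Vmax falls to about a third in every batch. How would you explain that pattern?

An unchanged Km with a lower Vmax suggests that sugar recognition is intact but the transporter cycles more slowly. That would suit a cytosolic glutamate whose charge helps the protein switch between outward-facing and inward-facing states.

However, Vmax per oocyte is the turnover rate multiplied by the number of working transporters at the surface, and nothing here measures that number. Could it really fall threefold with equal RNA doses? It easily could, because removing a conserved charge can impair folding, stability or delivery to the plasma membrane. A third as many normal transporters would give exactly your result. Agreement across frogs doesn't separate the explanations, since a folding defect would recur in every batch, and two related proteins could well share it.

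You need to measure each mutant against its own wild type in the same oocyte batches, by Western blotting of isolated plasma membranes or by surface labelling, and divide Vmax by that amount. Whole-oocyte lysates won't do, because they include protein retained inside the cell.

Normal surface levels would support roughly threefold slower turnover, levels near a third would indicate normal turnover with fewer transporters, and intermediate levels would implicate both. Until then, the mutations reduce transport capacity, but you cannot tell whether the glutamate matters for cycling or for surface abundance.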